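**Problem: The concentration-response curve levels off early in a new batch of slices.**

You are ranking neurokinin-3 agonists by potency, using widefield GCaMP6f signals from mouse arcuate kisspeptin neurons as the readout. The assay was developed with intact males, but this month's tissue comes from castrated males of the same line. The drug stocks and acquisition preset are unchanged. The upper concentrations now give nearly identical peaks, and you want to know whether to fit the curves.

Check the raw frames for saturation first, because clipped peaks cannot give reliable potencies. Castration can raise these neurons' resting fluorescence severalfold, even with a constitutive promoter, apparently unchanged indicator protein and no extra baseline events. An agonist can then push the signal beyond the camera's limit. Try your strongest stimulus on both intact and castrated tissue. Keeping exposure and gain fixed, lower the illumination for castrated slices until peaks stay within range, note the power, and repeat the clipped recordings. The size of the brightening is poorly established, so let your pilot determine the reduction.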